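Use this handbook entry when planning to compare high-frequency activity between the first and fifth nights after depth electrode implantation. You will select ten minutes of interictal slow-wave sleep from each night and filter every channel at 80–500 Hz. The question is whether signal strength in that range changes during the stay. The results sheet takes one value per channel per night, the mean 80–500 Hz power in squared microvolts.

1. Use the filtered signal as planned. Raw spectra become necessary when individual detections are to be named ripples, because about a fifth of those found in sleep macroelectrode recordings peak below 80 Hz. This sheet asks only for power within a fixed range, and that power counts wherever an event has its maximum.

2. Keep the montage, sampling rate and filter identical on both nights, since changing them can alter power without any change in the brain.

3. Exclude artifacts and treat mains harmonics by the same rules each night, because both add power within the band.

4. Filter a slightly longer stretch than you need and trim the ends, so that edge transients stay out of the average.

5. Square the filtered samples, expressed in microvolts, and take their mean. This gives the requested power directly and allows for unequal amounts of clean data.

6. Enter the value as "80–500 Hz power", which describes exactly what was measured, and compare the two nights channel by channel.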